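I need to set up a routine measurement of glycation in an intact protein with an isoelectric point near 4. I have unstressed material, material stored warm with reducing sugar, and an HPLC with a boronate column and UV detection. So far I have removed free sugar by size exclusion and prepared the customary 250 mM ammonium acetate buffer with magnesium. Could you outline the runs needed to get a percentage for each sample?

Spend your first runs on the loading buffer, because it can change the answer greatly. The mixture you prepared can hold unglycated acidic protein on the column, where it masquerades as glycated material.

Dissolve ammonium acetate at 7.71 g/L (100 mM), bring it to pH 8.6 with sodium hydroxide, and leave out other salts. Inject both materials repeatedly at this strength and at higher and lower ones. Adopt the concentration at which unstressed protein binds least while replicates still agree. Treat 100 mM as provisional, since it has not been established across acidic proteins.

For elution, supplement the same buffer with sorbitol at 72.9 g/L (400 mM). Less may leave protein behind, so establish that a further increase does not enlarge the peak. Clean with 100 mM acetic acid and re-equilibrate between injections.

Your stressed sample will probably bind less at low salt too. Use intact mass spectrometry to see whether much glycated protein escapes or unglycated variants remain bound. Finally, subtract blanks at 280 nm and quote apparent glycation for both materials as 100 × bound area / combined bound and unbound area.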